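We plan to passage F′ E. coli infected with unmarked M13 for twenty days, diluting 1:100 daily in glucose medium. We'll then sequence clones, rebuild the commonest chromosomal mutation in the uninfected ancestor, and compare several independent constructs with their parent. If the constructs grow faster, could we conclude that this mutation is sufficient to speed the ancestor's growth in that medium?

Your passaging leaves an unselected element to be inherited over many divisions, and such elements can slip away unnoticed. M13 can disappear from most lines, probably through phage-free daughters, even with an early growth benefit and selection for the F′. Since growth may stay fast afterwards, claims about prolonged infection call for about 1% uninfected ancestor at each transfer and direct phage assays.

Your claim, however, rests on two uninfected strains that differ by one mutation. The evolving lines only supply the candidate. They may well lose their phage, but that can't change what the mutation does in the ancestor.

So yes, a reproducible advantage would support your conclusion. Passage as planned, confirm the constructs by sequencing, and grow them alongside the parent in the same medium.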